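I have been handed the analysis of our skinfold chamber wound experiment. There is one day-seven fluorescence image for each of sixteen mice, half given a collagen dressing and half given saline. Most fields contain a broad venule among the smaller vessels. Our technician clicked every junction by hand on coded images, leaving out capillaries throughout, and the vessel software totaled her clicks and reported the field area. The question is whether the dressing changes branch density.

A false connection inside a wide vessel adds junctions while adding very little length. That matters when a model trained on chick membrane and fundus photographs traces chamber fluorescence, because it can draw one thick venule as a mesh and mark a fork several times. Its count can be around tenfold too high under a convincing overlay. With counts like those, I would begin by comparing the widest vessels with hand marks.

These counts, though, already are hand marks. The software only added up clicks, so no model had a chance to split those venules. One person applied one inclusion rule without knowing the groups, and I can use her numbers as they stand.

I will divide each count by its field area, giving one value of junctions per square millimeter for each mouse. Then I will plot the sixteen values, compare the groups with Welch's t-test if the distributions look reasonable, and report the difference with its confidence interval. The legend will say that capillaries were excluded.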